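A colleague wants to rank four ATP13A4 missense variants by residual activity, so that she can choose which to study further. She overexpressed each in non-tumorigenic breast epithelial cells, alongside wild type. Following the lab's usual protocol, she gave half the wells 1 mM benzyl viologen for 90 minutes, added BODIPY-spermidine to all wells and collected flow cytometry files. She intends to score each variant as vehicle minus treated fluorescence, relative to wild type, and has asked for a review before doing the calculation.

The ranking needs a different blocker. Benzyl viologen can inhibit a cancer line's native uptake without reducing the uptake that overexpressed ATP13A4 drives in epithelial cells like hers. Even wild type would probably score near zero, so she would be dividing noise by noise and could call a functional variant dead.

She should repeat the run with a 30-minute pretreatment in 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, which competes with polyamines for uptake. Parental cells and the catalytically dead D486N mutant should join the panel, with every line receiving drug or vehicle. After two hours in 1 µM probe, she should wash, measure fluorescence and verify that the cells remain viable.

Using background-subtracted vehicle readings, each variant's relative activity is (variant − D486N)/(wild type − D486N), provided expression levels are comparable. MGBG then tests whether the excess over D486N can be competed away. The drug-induced drop should not define total activity, because blockade may be partial. Support for this choice comes from just one overexpression background, so keeping a few benzyl viologen wells will let her check it herself.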